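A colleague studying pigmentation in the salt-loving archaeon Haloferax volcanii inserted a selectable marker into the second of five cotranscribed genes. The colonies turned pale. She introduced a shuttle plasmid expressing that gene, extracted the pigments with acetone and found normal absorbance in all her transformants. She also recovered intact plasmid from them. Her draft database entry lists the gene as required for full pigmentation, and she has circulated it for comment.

The absorbance shows that pigment returned, but the entry also depends on what happened to genes three through five. The marker may have shut them down. If the shuttle plasmid then recombined just beyond the marker, its promoter could be driving them again, potentially in every transformant. Recovering plasmid does not settle this, because free and integrated copies can coexist. Support for this explanation is indirect and comes from bacteria, so its relevance here needs checking.

She should split each culture between pigment extraction and RT-qPCR of the last three genes, including the parent, the pale mutant and an empty-vector strain. She should also probe a Southern blot of the rescued clones for integration, and amplify across the locus from outside the cloned sequence to detect repair.

Red cells with those genes still silent would support her entry. So would finding that the marker never lowered their expression. If they were off and are now on, she should supply only those three to the mutant, verify their expression and see whether color returns.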